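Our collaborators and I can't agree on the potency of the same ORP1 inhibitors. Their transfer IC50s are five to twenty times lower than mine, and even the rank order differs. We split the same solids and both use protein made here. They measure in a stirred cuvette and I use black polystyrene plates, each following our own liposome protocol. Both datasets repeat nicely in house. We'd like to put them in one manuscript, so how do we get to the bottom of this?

My best bet is that less free inhibitor reaches the protein in your assay. Polystyrene adsorbs hydrophobic compounds and liposomes sequester them, each to a different degree, which can reorder potencies.

Run three discordant compounds in both formats using one liposome batch, protein aliquot and set of DMSO stocks, including a nonbinding plate. If that plate closes the gap, adopt it and dose directly from DMSO. Avoid detergent, which disrupts liposomes.

If the formats now agree, compare your protocols' total lipid, competing sterol and phosphoinositide content. Otherwise, match mixing and preincubation, and compare initial rates with compound added to liposomes first and protein last. Premixing steroids with Aster domains can cause a lag that exaggerates inhibition. ORP1 may differ, so check both labs' traces for a flat start. Check protein concentration too, since IC50s cannot fall much below half of it.

Publish one agreed protocol with a shared reference inhibitor. If differences persist, report both datasets separately and support the ranking with direct binding.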